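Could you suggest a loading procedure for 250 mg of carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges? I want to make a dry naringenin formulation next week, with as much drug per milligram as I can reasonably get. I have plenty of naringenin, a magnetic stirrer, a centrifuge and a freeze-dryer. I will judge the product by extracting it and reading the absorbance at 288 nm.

Most people would stir everything in water, since water favours cyclodextrin binding, and then freeze-dry the supernatant. With this drug and network, that gives about a tenth of the loading you get by soaking in ethanol and filtering.

Dissolve 500 mg of naringenin in 50 mL of absolute ethanol and add your 250 mg of nanosponges. Stir for 48 hours in the dark. You can expect the polymer to retain naringenin equal to roughly a fifth of its own mass. Filter the mixture, keep the solid, and dry it at 25 °C for 72 hours.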